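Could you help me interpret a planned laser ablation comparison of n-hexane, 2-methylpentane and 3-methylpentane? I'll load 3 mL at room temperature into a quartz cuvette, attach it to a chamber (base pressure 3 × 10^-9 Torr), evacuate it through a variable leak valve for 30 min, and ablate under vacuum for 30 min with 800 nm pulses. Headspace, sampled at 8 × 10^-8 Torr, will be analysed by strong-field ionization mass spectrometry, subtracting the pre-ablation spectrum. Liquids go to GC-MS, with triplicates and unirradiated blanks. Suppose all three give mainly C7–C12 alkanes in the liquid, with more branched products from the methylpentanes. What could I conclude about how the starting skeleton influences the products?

Let's start with what the laser does. It breaks C–H and C–C bonds, and the fragments recombine. Two hexyl radicals give C12, while hexyl plus smaller fragments gives C7–C11. Methylpentanes bring an existing branch and a tertiary site, although n-hexane can also give branched products through secondary radicals.

Could leftover air distort this? A tightly throttled leak valve may leave some, and low chamber pressure doesn't prove that the liquid is degassed. We might retain roughly tens of micromoles of oxygen against 23 millimoles of hexane, enough to matter at low conversion. But to control the outcome, it would have to intercept a large share of the radicals, giving prominent C6 alcohols and ketones. We are supposing mainly alkanes, from identically handled liquids with similar oxygen solubilities, so oxygen is unlikely to create the branching difference.

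We can therefore conclude that, under these conditions, all three isomers grow into a similar size range, while the starting skeleton influences product branching. That fits recombination of fragments retaining some parent structure, rather than complete scrambling. It doesn't establish that mechanism or show that methylpentanes form new branches more readily, since their extra branching may simply be inherited.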